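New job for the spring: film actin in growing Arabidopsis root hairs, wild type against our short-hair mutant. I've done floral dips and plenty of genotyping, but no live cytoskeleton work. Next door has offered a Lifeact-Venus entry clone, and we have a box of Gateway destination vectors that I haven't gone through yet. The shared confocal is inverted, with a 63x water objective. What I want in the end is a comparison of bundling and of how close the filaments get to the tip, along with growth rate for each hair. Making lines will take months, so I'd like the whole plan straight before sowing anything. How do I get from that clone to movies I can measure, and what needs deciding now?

Decide the promoter now, because excess Lifeact itself bundles actin and shortens hairs. I'd use UBQ10 and avoid 35S. EXPA7 is a hair-specific alternative.

1. Recombine into an untagged vector whose selection differs from your mutant's, checking that Venus has a stop codon.
2. Dip wild type and screen about 20 lines. Keep two or three dim, single-locus lines whose hair length and growth match untransformed plants.
3. Cross these into the mutant and recover wild-type and mutant siblings, so insertions match. Allow nine months or more.
4. Grow seedlings for four to five days in coverslip chambers under thin half-strength MS agar.
5. Film the midplane every two seconds for two minutes, take one stack, then follow growth in brightfield for ten minutes.
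6. Measure intensity skewness for bundling, tip-to-filament distance and kymograph growth rate. Compare growing hairs at similar stages, from ten roots per genotype per line.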